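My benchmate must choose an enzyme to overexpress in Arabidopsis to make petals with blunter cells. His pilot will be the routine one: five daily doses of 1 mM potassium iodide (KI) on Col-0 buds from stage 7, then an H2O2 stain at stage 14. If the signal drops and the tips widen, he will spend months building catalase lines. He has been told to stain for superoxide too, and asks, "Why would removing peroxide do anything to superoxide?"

The mechanism is unsettled, but his pilot needs the extra stain. On that schedule, KI drives up the dihydroethidium (DHE) superoxide signal in petal epidermis. The basis is a set of images from that dye alone, without intensity measurements.

One possibility is that H2O2 normally holds superoxide production back, so scavenging releases a brake. Another is that days of KI stress the tissue. KI might also change how DHE enters cells or becomes oxidized. The first two would mean a real second ROS change, while the third would only imitate one. Results also diverge from lab to lab, for reasons still unexplained: in Arabidopsis roots with mutation-driven ROS excess or pathogen exposure, KI reduces nitroblue tetrazolium (NBT) staining for superoxide.

The weakness in his plan is that choosing catalase assumes peroxide loss is what widens the tips. He should revise it this way.

1. Grow several mock and several KI plants together, and split each plant's stage 14 petals into two lots in 50 mM PBS, pH 7.4.
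2. Soak the first lot in 40 µM DHE for 30 minutes. Record emission at 520–600 nm under 514 nm excitation.
3. Soak the second in 10 µM CM-H2DCFDA for 30 minutes and rinse three times with PBS. Record 500–570 nm under 488 nm excitation.
4. Leave the settings untouched between treatments, measure comparable epidermal regions in ImageJ, and express each signal relative to mock. Neither dye is fully specific.
5. Follow a DHE change in either direction with NBT, to guard against a dye artifact. Should only the H2O2 signal fall, catalase becomes a better bet, to be supported with a second scavenger.

He should expect DHE to rise as the peroxide signal falls, which leaves the cause of widening open. With that result, he should run NBT, record both changes, and hold off on committing to catalase lines on the strength of this pilot.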